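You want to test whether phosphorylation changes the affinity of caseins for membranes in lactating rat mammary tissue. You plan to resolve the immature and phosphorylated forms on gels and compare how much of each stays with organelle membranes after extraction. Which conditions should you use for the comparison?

Avoid reading carbonate resistance as affinity. Here, some luminal β-casein persists at pH 11.2 and can float with membranes. Adding saponin, DTT and 1 M KCl does not cure this.

Switch to 25 mM HEPES-KOH pH 7.4 containing 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20, 0.1% saponin and protease inhibitors. Thirty minutes at 4°C releases nearly all β-casein while some αs1-casein stays. Collect, wash and float the membranes. Verify that calnexin rises and β-casein has cleared, then compare the casein forms that float.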